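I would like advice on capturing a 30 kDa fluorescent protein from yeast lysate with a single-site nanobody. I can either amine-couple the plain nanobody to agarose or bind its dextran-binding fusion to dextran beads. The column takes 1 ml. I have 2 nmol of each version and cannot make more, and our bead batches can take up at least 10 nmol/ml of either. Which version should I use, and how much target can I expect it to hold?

Most people would try the oriented fusion first, because random amine coupling can block binding sites, and here they would be right. That choice goes wrong when the beads fill up with fusion at a much lower molar density than chemical coupling reaches. Your 2 nmol is well below what either support can hold, so both columns would carry the same number of ligands, and efficiency per molecule decides.

Bind all the fusion to 1 ml of dextran beads, wash them, and check that little nanobody remains unbound. With one site and a starting efficiency of 0.75, expect 2 × 0.75 × 30 = 45 µg of target. Amine coupling, at 0.5, would give about 30 µg. Load lysate containing roughly 36 µg of target, which is 80% of the estimate.

Those efficiencies are borrowed from limited streptavidin data, so check yours. Apply excess target for 30 minutes, and subtract the fluorescence in the flow-through and washes from the input, allowing for their volumes. Measure the eluted protein too, to confirm recovery.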